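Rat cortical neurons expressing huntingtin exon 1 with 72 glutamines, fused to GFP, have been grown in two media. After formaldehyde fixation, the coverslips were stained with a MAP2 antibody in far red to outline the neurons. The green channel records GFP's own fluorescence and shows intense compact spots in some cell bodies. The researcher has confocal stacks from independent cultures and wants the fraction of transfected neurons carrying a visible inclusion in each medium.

Set one size and intensity rule for green spots, and apply it to both media with the sample labels hidden. This follows from the source of the signal.

Below detector saturation, green intensity is approximately background plus a constant times the local concentration of fluorescent fusion protein, blurred by the optics. An inclusion concentrates that protein and therefore rises above the surrounding cell body.

Detection with a huntingtin antibody would add two factors, namely antibody access and epitope availability. One clone can then outline or miss an inclusion that another fills, so counting calls for a co-stain against a different epitope. Here the light comes directly from GFP, and the only antibody identifies neurons. Neither factor enters the inclusion signal, so ordinary spot counting is appropriate.

Count the MAP2-positive, GFP-positive neurons, N, and those among them with at least one qualifying spot, n. Calculate n/N for each culture and medium, and compare the media using independent cultures as replicates. Report the result as the fraction with visible GFP inclusions.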